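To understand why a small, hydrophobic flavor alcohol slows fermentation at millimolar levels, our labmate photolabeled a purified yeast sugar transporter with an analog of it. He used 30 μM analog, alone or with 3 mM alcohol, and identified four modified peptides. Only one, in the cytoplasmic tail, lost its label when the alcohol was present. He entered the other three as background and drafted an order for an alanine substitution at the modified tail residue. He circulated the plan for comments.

The three background entries should read "unresolved." A real pocket can remain labeled through a 100-fold excess if the analog binds much more tightly than the alcohol or if both fit inside. Direct evidence for such misses is thin, so he should test these candidates himself.

He should label at 3, 10, 30 and 100 μM and plot each peptide's labeled area over its labeled plus unlabeled area. An early plateau favors a site, whereas linear growth suggests weak or nonspecific binding. He should then replicate competition with the least probe he can measure.

Protected sites that label at low concentrations lead the ranking. Reproducible, unprotected ones that label equally early come next, and deserve mutants if a structure, simulation or functional result supports them. Nonsaturating sites come last. The tail itself drops down if a tailless transporter is still inhibited normally.

Finally, he should dock both compounds, because the pocket may be 5–11 Å from the adduct, and mutate its lining. He needs to measure basal uptake and inhibition, returning to the unprotected candidates if inhibition persists.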